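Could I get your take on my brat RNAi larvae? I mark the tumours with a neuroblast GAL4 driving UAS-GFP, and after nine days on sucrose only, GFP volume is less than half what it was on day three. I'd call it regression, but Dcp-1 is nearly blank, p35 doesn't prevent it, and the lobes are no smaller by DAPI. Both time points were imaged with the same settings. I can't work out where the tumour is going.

My best bet is that the tumour is still there and has become dimmer. Starvation suppresses translation and can reduce driver activity, and tumour neuroblasts that become quiescent can lose GFP while keeping Miranda. With fixed settings, those cells drop below your GFP threshold. That fits the unchanged lobes, blank Dcp-1 and lack of p35 rescue.

The possibilities, likeliest first, are:

1. The reporter has faded. You would find sheets of Deadpan-positive cells with little GFP. Measure tumour burden by Deadpan or Miranda instead, across the whole lobe and without a GFP mask.

2. The cells have shrunk or become quiescent, which can accompany fading. Expect small, crowded Deadpan-positive cells with little EdU incorporation, and perhaps thin Miranda-positive extensions. Count nuclei, since volume confuses size with number. Normal neuroblasts can look similar, so exclude them by their solitary positions in controls matched for age and diet.

3. The cells have differentiated and switched off the driver. Elav or nuclear Prospero would replace Deadpan. If the same GAL4 drives your RNAi, weaker expression could also let Brat return, so check Brat staining or repeat in a brat mutant before crediting diet directly.

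The quickest check is to reopen your stacks, lower the threshold and compare GFP intensity per cell. If faint signal fills the old tumour territory, fading is probably your answer. If not, the cells could still be there with no detectable GFP.

Next, stain about ten brains per time point for GFP, Deadpan and Elav, processing them together and putting anti-GFP in a separate channel from native GFP if you can. Score the fraction of tumour neuroblasts that are GFP-positive, which falls with label loss but not with shrinkage alone. Give a parallel set a one-hour EdU pulse. Also return some day-nine larvae to yeast for 24 to 48 hours, sampling early, because GFP returning throughout the mass before much division argues for cells that were there all along.

If it remains ambiguous, add a flip-out lineage label such as G-TRACE, which keeps marking cells after the driver turns off, and detect it by antibody, since it too needs continued expression and may dim. I'd only call it regression if the number of Deadpan-positive cells falls.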